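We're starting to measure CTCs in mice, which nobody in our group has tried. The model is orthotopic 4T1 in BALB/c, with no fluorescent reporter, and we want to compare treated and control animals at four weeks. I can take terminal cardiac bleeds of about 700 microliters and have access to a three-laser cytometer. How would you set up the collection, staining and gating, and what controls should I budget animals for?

I'd use red cell lysis followed by flow for CD45-negative, EpCAM-positive cells, and plate part of each bleed in 6-thioguanine. 4T1 is resistant, so colonies give an independent count that includes cells with little EpCAM.

Pilot the timing first. By four weeks, mice may reach humane endpoints, and 4T1 causes massive granulocytosis, so you may need more antibody and acquisition time than expected.

- Bleed under terminal anesthesia into EDTA before handling the tumor, using a 25G needle and a consistent ventricle, ideally the right. Record the volume and reject clotted samples.
- Lyse about 500 microliters in ten volumes of ammonium chloride buffer for five minutes, repeating if needed. Wash, block with anti-CD16/32 and stain for 30 minutes on ice.
- Assuming violet, blue and red lasers, use anti-mouse EpCAM-APC, CD45-FITC, a PE dump channel (CD11b, Ter119 and CD41) and DAPI. Check what the dump removes, since platelets can coat CTCs.
- Gate on stable time, generous scatter, live cells, CD45 and dump negativity, then EpCAM. Inspect doublets before discarding them, as they may include clusters. Add counting beads, acquire the whole tube and report cells per mL.
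- Lyse the remaining 200 microliters aseptically, culture in 60 micromolar 6-thioguanine for 10 to 14 days, then fix and stain with methylene blue.

Budget about five tumor-free mice for background and another five for spiking 10, 100 and 1,000 cells into aliquots of pooled blood. Add four or five tumor-bearing pilots for titration, fluorescence-minus-one controls and spike recovery, because healthy blood understates their background. Plan provisionally on 10 to 12 per arm, including vehicle controls, and refine that from the pilot variance. Expect low, skewed counts with some zeros.

Run a buffer blank between mice, interleave the groups, and record tumor weight and lung metastases, since smaller tumors alone could explain fewer CTCs. If flow cannot separate signal from background, give the whole bleed to the colony assay.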